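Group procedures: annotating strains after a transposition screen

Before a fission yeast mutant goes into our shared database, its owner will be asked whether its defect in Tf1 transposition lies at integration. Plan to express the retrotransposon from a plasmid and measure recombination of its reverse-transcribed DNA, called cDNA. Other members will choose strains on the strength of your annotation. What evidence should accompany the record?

1. **Run wild-type Tf1, an integrase-removing frameshift and an active-site mutant together.** In this assay, absent integrase leaves about half of normal recombination and stable, dead integrase about two-thirds, so the frameshift alone can set the bar too low.
2. **Share one reporter across at least three independent isolates each.** This separates real gaps from construct and isolate differences.
3. **Document the controls.** Show background transposition for both mutants and normal integrase for the active-site mutant, since a leaky or unstable control misleads.
4. **Count recombinants per viable cell after four days of liquid induction.** Printed patches conceal roughly twofold losses.
5. **Record your baseline.** Choose the active-site mutant if it is reproducibly higher, or the frameshift if they match. Base the cutoff on replicate scatter.
6. **Attach immunoblots of integrase and the structural protein Gag for every candidate.** Poorly expressing strains can pass, so set aside any with either protein down twofold or more.
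7. **Enter the annotation.** Mark low scorers "measure cDNA," because their blocked step is still undetermined. Mark strains passing both tests "integration candidate."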